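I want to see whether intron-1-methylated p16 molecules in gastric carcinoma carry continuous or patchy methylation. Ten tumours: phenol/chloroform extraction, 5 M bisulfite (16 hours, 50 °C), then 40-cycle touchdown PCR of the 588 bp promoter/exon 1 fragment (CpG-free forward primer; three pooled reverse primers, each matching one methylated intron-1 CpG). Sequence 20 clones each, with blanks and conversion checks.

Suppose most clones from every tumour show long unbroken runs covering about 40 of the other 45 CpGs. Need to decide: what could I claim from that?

The reverse primers deliberately select molecules methylated at an intron-1 site. That would distort an estimate of overall methylation, but it matches the question being asked. The other 45 CpGs are not dictated by the primers, so patchy molecules remain free to appear. Amplification would have to favour dense methylation strongly to hide a patchy majority, whereas bisulfite PCR bias more often favours less methylated templates.

Incomplete conversion could mimic continuous methylation if this GC-rich region reannealed during treatment. However, failure across 40 CpGs would also leave many intervening non-CpG cytosines unconverted. Clean conversion within each clone rules that out.

Sixteen hours in bisulfite also breaks much of the DNA, so 40 cycles may repeatedly copy a small number of intact 588 bp templates. Twenty clones therefore need not represent twenty original molecules. This limits the precision of proportions within a tumour, but chance sampling would hardly produce mostly continuous patterns in all ten if patchy molecules predominated. Clean blanks and differences between tumours' patterns would also argue against a shared contaminant.

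The supported claim is that, in these ten tumour samples, the recovered p16 molecules methylated at the targeted intron-1 sites predominantly carry dense, largely continuous methylation across the promoter/exon 1 fragment. Primer-covered CpGs should remain excluded, and counts should be reported as clones. The result does not establish what fraction of all p16 alleles is methylated, whether methylation began in intron 1 and spread, or whether transcription is silenced.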